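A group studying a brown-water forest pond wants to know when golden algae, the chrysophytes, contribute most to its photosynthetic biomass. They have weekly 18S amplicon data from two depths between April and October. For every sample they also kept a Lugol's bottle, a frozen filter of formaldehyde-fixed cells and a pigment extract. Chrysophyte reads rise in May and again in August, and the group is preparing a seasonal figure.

The usual approach is to remove known heterotrophs, such as Spumella and Paraphysomonas, and call the remainder photosynthetic. Yet chrysophytes have lost photosynthesis repeatedly, so an unfamiliar colorless cell may receive a pigmented relative's name.

Consider how the reads arise. Let P be the concentration of pigmented cells, K that of recognized heterotrophs and H that of unrecognized ones. If their 18S copies per cell are a, b and c, the chrysophyte read share is roughly (aP + bK + cH)/T, where T is all eukaryotic copies per milliliter.

Filtering by name removes bK and leaves (aP + cH)/T. A rise in H thus looks just like a rise in P. No constant factor repairs this, because grazers and algae vary differently through the season. P must be measured through the feature that separates it from H, the chloroplast.

1. Label the fixed cells by CARD-FISH, an amplified fluorescent hybridization, using a chrysophyte probe whose coverage and specificity you have checked. Counterstain with DAPI.
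2. Confirm that known phototrophs retain their autofluorescence, then score every labeled cell for a chloroplast.
3. Calculate P = (pigmented labeled cells / all DAPI-stained eukaryotes) × eukaryotes per milliliter. Repeat for colorless cells to obtain K + H.
4. Count and measure chloroplast-bearing chrysophytes in settled Lugol's samples. Biovolume is concentration times mean cell volume, summed over taxa.
5. Plot that biovolume, supported by P, as the photosynthetic curve at each depth. Show colorless cells and reads separately.
6. Compare the peaks with pigments. A read peak lacking pigmented cells suggests heterotrophs, although copy number or a fall in T could also explain it.

This reasoning is borrowed from limited evidence in cryptophytes, where removing CRY1 and Goniomonas apparently leaves many heterotrophs behind. The pond's own counts will show how much it matters for chrysophytes.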